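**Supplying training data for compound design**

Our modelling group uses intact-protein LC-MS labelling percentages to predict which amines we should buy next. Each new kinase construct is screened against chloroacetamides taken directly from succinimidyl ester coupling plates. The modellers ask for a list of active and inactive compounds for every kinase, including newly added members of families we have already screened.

These percentages come from protein exposed to everything in the reaction, including any hydroxylamine quench, which can erase its signal and create false inactives.

1. Compare each kinase's absolute signal after assay incubation with DMSO, hydroxylamine, and quenched and unquenched amine-free mixtures, because family members can differ.
2. Screen sensitive kinases unquenched if that blank remains predominantly unmodified. Otherwise, decrease the ester or purify to limit acylation.
3. Use reagent-only wells and reject multiple labelling, since leftover ester also modifies protein.
4. Confirm actives after purification and mark unreadable wells as missing, so the model avoids learning artefacts.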